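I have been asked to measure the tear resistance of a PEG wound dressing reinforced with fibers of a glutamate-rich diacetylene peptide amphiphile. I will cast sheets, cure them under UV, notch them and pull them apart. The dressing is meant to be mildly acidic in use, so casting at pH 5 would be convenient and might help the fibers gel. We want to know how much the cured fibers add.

The casting pH is also my curing pH, and that could limit the reinforcement. One amphiphile of this family polymerizes distinctly less at pH 5 than at pH 7, and its irradiated PEG composites end up about half as stiff. Stiffness is not tear resistance, but I don't want to judge poorly cured fibers.

I need to see how ours behaves. I'll make 5 mM solutions at pH 5, 7 and 9, plus one at pH 7 with the dressing's salts. Each gets the same UV for 15 minutes, and I'll compare the rise in absorbance integrated over 400–700 nm. Any cloudiness means diluting the whole set equally and repeating. A condition with a clear rise that matches or exceeds salt-free pH 7 is also usable.

Next I'll measure modulus before and after UV in the actual dressing, and again after soaking it in its acidic fluid, since cured gels can still soften. My first sheets will be mixed from components all set to pH 7, cured, and only then acidified for tearing.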